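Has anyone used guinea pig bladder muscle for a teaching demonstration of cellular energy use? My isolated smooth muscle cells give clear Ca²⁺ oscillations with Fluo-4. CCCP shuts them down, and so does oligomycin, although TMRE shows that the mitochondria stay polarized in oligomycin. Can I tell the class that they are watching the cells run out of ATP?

Those polarized mitochondria with a blocked synthase are well placed to make reactive oxygen species (ROS). These can stop oscillations, so oligomycin may be copying CCCP by another route. Try each drug and vehicle with and without the mitochondrial antioxidant MitoTEMPO at 10 µM, comparing the fraction of spikes lost. Monitor total ROS too, as superoxide dyes can miss the change. If only oligomycin-treated cells are protected, ROS contribute there. Experience varies among labs, so check your bladder cells, and measure ATP before saying it ran out.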